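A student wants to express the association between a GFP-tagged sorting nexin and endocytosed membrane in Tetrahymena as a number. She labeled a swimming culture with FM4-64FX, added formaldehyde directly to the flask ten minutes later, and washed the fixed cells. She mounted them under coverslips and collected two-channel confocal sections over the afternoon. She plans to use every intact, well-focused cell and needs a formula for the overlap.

Let Rᵢ be the background-corrected dye intensity in pixel i, roughly proportional to the labeled membrane there. Thresholding each channel separately gives a red mask and a green mask. The measured dye is T = ΣRᵢ over the red mask, and the portion coinciding with protein is S = ΣRᵢ over pixels in both masks. The dye's overlap is therefore S/T.

Now suppose mounting added a GFP-negative compartment with dye intensity B. The score would become S/(T + B), which equals (S/T)(1 − f), where f = B/(T + B). This is the predicted bias when living, immobilized Tetrahymena develop apparent multivesicular phagosomes, particularly after long periods in polyethylene oxide. It is why live mounts are screened in the dye channel.

These cells, however, were fixed while swimming in the flask. They could form no new compartments under the coverslip, however long the session lasted. Thus B = 0, and the score remains S/T.

She should include every intact, focused cell as planned, calculate S/T, and repeat the calculation with green intensities, using the green mask for the denominator.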